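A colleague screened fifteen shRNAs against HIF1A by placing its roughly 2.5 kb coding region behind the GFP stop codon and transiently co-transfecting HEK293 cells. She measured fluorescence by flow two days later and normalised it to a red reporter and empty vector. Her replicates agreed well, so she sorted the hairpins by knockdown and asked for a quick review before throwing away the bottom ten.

Keep all fifteen for now. A 2.5 kb insert can hide real potency, and hairpins aimed far from GFP tend to be penalised most. Replicates simply repeat that bias. Make separate reporters carrying about 400–650 bp of HIF1A apiece, directly after the stop codon and in sense orientation. Rerun each hairpin against the one bearing its site, normalising to red and to that reporter's own empty-vector control, and rank again. Evidence for the ideal length is thin, so check the leading hairpins against native HIF1A mRNA before committing.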